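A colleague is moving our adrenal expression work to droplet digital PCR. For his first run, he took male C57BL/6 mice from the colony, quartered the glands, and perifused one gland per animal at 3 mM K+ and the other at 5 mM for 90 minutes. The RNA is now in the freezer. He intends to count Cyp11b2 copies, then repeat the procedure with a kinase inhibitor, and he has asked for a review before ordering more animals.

Order females for the next run. This potassium step roughly doubles Cyp11b2 mRNA in female fragments, whereas male fragments can be expected to stay near baseline. Digital PCR counts transcripts precisely, but precision cannot help if the tissue has no induction for the inhibitor to block.

Feed eight-week-old females a diet containing less than 0.02% potassium overnight. That is part of the working procedure, though it has not been shown to be essential. Perifuse the quarters in carbogen-gassed medium at 37°C and 0.15 mL/min. Allow 30 minutes at 3 mM K+, then 60 minutes with inhibitor or vehicle. Continue treatment for another 90 minutes with one gland at 5 mM and its partner at 3 mM.

Divide Cyp11b2 copies by reference copies in each gland, take each mouse's stimulated-to-control ratio, and compare the log2 ratios between treatments.

The frozen RNA is still worth measuring. Evidence that males fail to respond is limited, and he can check it against a vehicle-only female pilot. He should analyze the sexes separately, since pooling could halve the apparent effect.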